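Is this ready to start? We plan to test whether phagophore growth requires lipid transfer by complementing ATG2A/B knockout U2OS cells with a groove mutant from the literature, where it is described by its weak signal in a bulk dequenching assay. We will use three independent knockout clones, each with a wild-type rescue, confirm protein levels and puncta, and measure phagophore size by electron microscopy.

Clonal quirks are the usual concern, but three clones with their own wild-type rescues cover that.

Look instead at the tool that all three share. Whatever is used to take away one property may take another with it, and the combined damage then passes for the effect of the first. In simulated neural networks, shuffling connection strengths erases learned wiring but probably also destabilises activity, making the wiring seem more valuable than it is.

Your mutant could likewise lose its hold on a second membrane. Stunted phagophores would then overstate the case for transfer, equally in every clone.

Tethering defects have been reported for such ATG2A mutants, though their size and frequency are unknown. Normal levels and puncta don't exclude one. Nor does weak dequenching, because poor tethering itself slows transfer.

Before booking the microscope, purify both proteins and test whether bead-bound membranes capture fluorescent liposomes equally well with each. Use a concentration series and a protein-free control. If capture is preserved, failed rescue supports your claim. Otherwise, say that it is consistent with a need for transfer, but that impaired tethering cannot be excluded.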